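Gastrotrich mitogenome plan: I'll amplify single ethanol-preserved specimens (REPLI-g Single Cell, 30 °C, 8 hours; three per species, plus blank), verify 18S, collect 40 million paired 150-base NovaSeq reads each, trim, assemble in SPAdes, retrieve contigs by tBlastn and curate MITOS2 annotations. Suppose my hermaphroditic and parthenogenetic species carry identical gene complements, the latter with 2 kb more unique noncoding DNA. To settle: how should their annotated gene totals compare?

If you ended up with different gene totals despite a clean blank and correct 18S sequences, I would look first at amplification, because neither control shows that the whole mitochondrial circle was copied. Multiple displacement amplification is uneven, especially on degraded DNA, and makes occasional chimeras, so a gene could disappear into an assembly gap. However, 40 million read pairs give about 12 Gb. Even if only 0.1% were mitochondrial, a genome of roughly 15 kb would have about 800-fold coverage. A region would need to fall around a hundredfold below that in all three specimens to look consistently absent. That is unlikely with reasonably preserved material, and it would usually leave a broken contig instead of a convincing smaller circle.

The other step those controls cannot see is gene recognition. Short, divergent genes such as atp8 and unusual tRNAs can escape MITOS2, while an extra 2 kb of noncoding DNA offers a little more room for spurious tRNA predictions. One such error would change a raw count, so small discrepancies before curation are plausible. They are much less likely to survive comparison of sequence, structure and gene position between the species, which your curation allows. Because the extra DNA is unique, it also gives SPAdes no particular reason to collapse or duplicate a region, and it should be retrieved on the same contig as its coding neighbours.

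You should get the same curated gene total in both species, with matching numbers of protein-coding, rRNA and tRNA genes. The parthenogenetic species should have a mitogenome about 2 kb longer, with a larger noncoding fraction and lower gene density.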